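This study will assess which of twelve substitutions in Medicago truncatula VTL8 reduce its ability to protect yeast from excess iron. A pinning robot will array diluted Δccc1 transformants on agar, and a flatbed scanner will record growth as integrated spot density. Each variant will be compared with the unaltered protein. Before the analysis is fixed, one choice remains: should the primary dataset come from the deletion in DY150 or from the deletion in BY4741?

Robotic arrays commonly use BY4741 because deletion collections supply it, but unaltered VTL8 shows no rescue in that background. Harmless and damaging substitutions could therefore look alike, however precisely the scanner measured them. In DY150, a W303 derivative, VTL8 gives partial rescue against which a loss can be judged.

Constructs will be expressed from pYES2 in DY150 Δccc1. Fivefold dilutions will be arrayed on synthetic galactose agar lacking uracil, with and without 5 mM FeSO4. Every plate will carry unaltered VTL8, Arabidopsis VIT1, the empty-vector mutant and vector-bearing wild type.

An iron plate will enter the analysis only if unaltered VTL8 outgrows the empty-vector mutant. Rescue by VIT1 alone will not qualify it, since that does not establish that a VTL is detectable.

The outcome will be each variant's spot density minus that of the empty-vector mutant at the same dilution, compared with the same difference for unaltered VTL8. Wild-type growth will not be required. Variants that lose rescue will be checked for expression and localisation. All primary comparisons will use DY150.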